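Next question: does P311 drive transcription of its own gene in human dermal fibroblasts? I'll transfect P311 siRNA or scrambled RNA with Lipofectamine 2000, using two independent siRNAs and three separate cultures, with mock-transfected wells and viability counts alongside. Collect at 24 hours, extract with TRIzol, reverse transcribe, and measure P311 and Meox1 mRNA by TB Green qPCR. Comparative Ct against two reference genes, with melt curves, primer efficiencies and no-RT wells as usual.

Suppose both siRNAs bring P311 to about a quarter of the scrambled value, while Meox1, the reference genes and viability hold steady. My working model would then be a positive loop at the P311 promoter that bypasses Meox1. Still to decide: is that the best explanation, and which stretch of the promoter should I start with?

I'll follow a P311 transcript from the gene to the Ct value. It is made in the nucleus, spliced and exported, and in the cytoplasm it meets the siRNA-loaded silencing complex, which cuts it. The fragments are degraded, so TRIzol recovers mainly the survivors, and those are what I reverse transcribe and count. My number therefore reflects synthesis and destruction together, and I have deliberately accelerated destruction of the very transcript I am measuring.

How much of the fall could that explain? It could easily explain all of it, since a 75% reduction at 24 hours is an ordinary knockdown. I would expect the same result if P311 protein had no influence on its promoter. Agreement between two siRNAs, with steady reference genes and viability, tells me that the knockdown is sound, but both siRNAs act through the same direct route.

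Then I consider the step that a loop would need, which is a fall in P311 protein, and I haven't measured that. Steady Meox1 mRNA tells me only that this transcript did not respond by 24 hours. It cannot show that a loop bypasses Meox1 when there is no evidence of a loop yet.

My best explanation is therefore simple siRNA-mediated degradation, with autoregulation still untested, and I wouldn't choose any stretch of promoter from these data. I would first confirm protein loss and measure P311 pre-mRNA with intronic primers on DNase-treated RNA, or use a short nascent RNA labelling pulse, at about 24, 48 and 72 hours. I would also express the P311 coding sequence alone and measure the endogenous transcript through its untranslated region. If nascent transcription falls with knockdown and recovers with siRNA-resistant P311, I would then build a promoter reporter lacking the siRNA sites, starting with roughly 2 kb upstream of the active start site, and make deletions from there.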